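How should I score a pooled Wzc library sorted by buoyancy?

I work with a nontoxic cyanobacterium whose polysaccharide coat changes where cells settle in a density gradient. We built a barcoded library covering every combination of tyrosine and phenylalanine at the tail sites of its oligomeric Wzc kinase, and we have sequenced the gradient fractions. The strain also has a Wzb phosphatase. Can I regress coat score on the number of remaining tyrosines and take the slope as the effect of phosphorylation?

First establish the direction in strains that keep every tail tyrosine. Your substitutions each remove both a phosphorylation site and a hydroxyl that may bind the adjacent subunit. Phosphorylation can disrupt that same binding, so variants with fewer tyrosines may act more phosphorylated. Your slope could be very precise and still point backward.

1. Align the kinase to find its catalytic Walker A lysine, and replace that with alanine. Keep the gene, since export can depend on the protein even when it is inactive.
2. Separately, delete wzb. Changing its catalytic cysteine to serine is another option, although the phenotypes need not be equal.
3. Combine the kinase and phosphatase mutations. This strain should behave like the inactive kinase if Wzb acts by reversing Wzc activity.
4. Run all three and the parent through your gradient, and quantify their polymer chemically. Colony appearance can conceal overproduction.
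5. Blot for total Wzc and phosphotyrosine. Unphosphorylated Wzc can be scarce even when output is high. Verify inactivation by comparing the double mutant with the wzb mutant, because Wzb may leave even the parent without a visible band.
6. Read the pattern. Extra polymer with inactive Wzc and less without Wzb means phosphorylation restrains production. The mirror image means it promotes production. If both lose polymer, cycling is possible, but so are protein loss and defective nucleotide binding.

Now use the library to map which positions matter, calling a variant an unphosphorylated mimic only if it agrees with inactive Wzc. Where they conflict, compare oligomer masses by size-exclusion chromatography with light scattering. Include phosphatase-treated wild type, as recombinant kinase may arrive already phosphorylated.

The reversal is known from a single organism, its structural explanation is indirect, and some systems do need kinase activity, so either answer is possible. These strains also cannot distinguish the tail from other Wzc targets.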